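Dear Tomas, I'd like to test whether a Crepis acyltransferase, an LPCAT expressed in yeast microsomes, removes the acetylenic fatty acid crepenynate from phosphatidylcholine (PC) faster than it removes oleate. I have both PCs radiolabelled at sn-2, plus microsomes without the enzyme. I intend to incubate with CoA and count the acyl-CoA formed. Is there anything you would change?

Count the free acids as well. With Arabidopsis LPCAT2 in yeast microsomes, released ricinoleate ends up almost entirely as free acid, so acyl-CoA alone hides the preferred substrate. Crepenynate may or may not follow suit, so check.

Assay your two PCs as an equimolar mixture. For each acyl group, measure acyl-CoA in the aqueous phase and protein, and free acid in the chloroform after thin-layer chromatography. Subtract your enzyme-free control. Calculate crepenynate over oleate for acyl-CoA alone, then for acyl-CoA plus free acid. If those ratios clearly disagree, use the summed one.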